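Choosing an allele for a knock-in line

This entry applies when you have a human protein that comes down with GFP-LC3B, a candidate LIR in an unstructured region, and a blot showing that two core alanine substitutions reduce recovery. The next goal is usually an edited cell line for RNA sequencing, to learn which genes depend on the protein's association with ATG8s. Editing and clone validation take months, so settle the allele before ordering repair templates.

1. Build a deletion alongside the alanine mutant, removing roughly −1 through +8 (aromatic residue = 0). Two alanines can eliminate LC3B binding yet preserve other ATG8 interactions and function, hiding dependent genes.
2. Test both beside wild type against all six ATG8 paralogs, because LC3B cannot represent the rest.
3. Choose an allele that strongly weakens every wild-type ATG8 interaction while keeping normal abundance, localization and turnover, so expression changes are interpretable.
4. Prefer the alanines if both qualify, because deletions risk other damage and these boundaries rest on one protein.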